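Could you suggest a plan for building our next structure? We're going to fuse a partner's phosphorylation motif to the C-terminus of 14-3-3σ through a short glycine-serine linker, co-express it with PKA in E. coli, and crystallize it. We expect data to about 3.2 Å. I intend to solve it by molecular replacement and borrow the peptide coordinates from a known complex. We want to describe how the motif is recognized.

Establish which residue occupies the phosphate pocket before borrowing coordinates. In such fusions, the linker can run backwards through a neighboring dimer's groove, with an apparently phosphorylated serine in the pocket. A copied peptide would then have the wrong residue and direction. The evidence is one low-resolution structure, so your motif remains the first hypothesis.

Calculate a map without peptide and display symmetry mates. For each groove, trace the tail from the folded domain, counting the conserved C-terminal tryptophan as zero. Residue n can lie at most 3.8 × n Å from it, between alpha carbons. A long distance excludes early residues, but a short one leaves later residues possible. Some grooves may hold only sulfate.

Where density is poor, refine the motif and each candidate linker serine identically in both directions, then compare omit maps. If the motif does not trace forwards, locate the phosphates by mass spectrometry, and call the assignment ambiguous until it is resolved. If it does trace forwards, keep the construct and describe its contacts.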